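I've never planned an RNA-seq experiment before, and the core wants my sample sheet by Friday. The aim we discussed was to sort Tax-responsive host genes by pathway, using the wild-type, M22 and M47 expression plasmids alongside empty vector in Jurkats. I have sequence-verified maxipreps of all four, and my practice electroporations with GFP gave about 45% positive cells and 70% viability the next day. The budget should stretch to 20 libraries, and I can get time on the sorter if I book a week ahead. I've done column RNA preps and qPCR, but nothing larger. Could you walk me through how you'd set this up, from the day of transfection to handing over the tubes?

I'd run all four plasmids on five separate days, giving 20 libraries. List construct and day on the sheet, and book the sorter now.

Blot a pilot before Friday. NF-κB can stabilize Tax in T cells, so M22 may run low, making genes look falsely NF-κB dependent, though this varies between labs. If yours does, add a reduced-dose wild-type matched to M22 protein, topped up with empty vector, and run five conditions on four days.

Electroporate 10 million cells at your practice settings with 20 µg construct and 2 µg GFP plasmid. At 24 hours, sort 300,000 live GFP-positive cells, pellet, lyse and freeze at −80°C. Blot spare cells for comparable Tax expression, since M22 (NF-κB defective) and M47 (CREB defective) are otherwise hard to interpret.

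Extract with on-column DNase, keeping each day's set together. Check by qPCR that wild-type and M47 induce NFKBIA while M22 barely does.

Request stranded poly(A) libraries with 30 million read pairs each. Confirm the core's minimum, but aim to deliver 200 ng per tube, RIN above 8, on dry ice.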